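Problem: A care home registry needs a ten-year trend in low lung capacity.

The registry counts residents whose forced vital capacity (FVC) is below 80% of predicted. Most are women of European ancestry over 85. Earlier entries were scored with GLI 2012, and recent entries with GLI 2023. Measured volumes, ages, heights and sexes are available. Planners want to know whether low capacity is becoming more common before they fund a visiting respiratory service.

Remedy: Put every year on the same reference before estimating the trend. Joining the stored percentages can create an apparent rise in prevalence, even though a pooled reference might seem more lenient toward Europeans.

GLI 2023 held each group's weight constant across ages, and its curve apparently absorbed the European dominance of the oldest data. Having been refitted, it can exceed all the earlier predictions. For FVC at average height, it does so beyond about 78 in women and 91 in men, lowering percent predicted.

1. Compute both predictions for every record.
2. Convert earlier entries by multiplying percent predicted by the 2012 prediction / the 2023 prediction.
3. Recount residents below 80% each year, comparing similar ages within each sex.
4. Repeat with GLI 2012 Other, which requires no ancestry assignment and retains the 2012 age curve.
5. If the funding conclusion differs, present that analysis alongside the recommended GLI 2023 one.

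A jump that vanishes on a common reference came from the switch. Data in the very old are too sparse to establish which reference better represents health.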